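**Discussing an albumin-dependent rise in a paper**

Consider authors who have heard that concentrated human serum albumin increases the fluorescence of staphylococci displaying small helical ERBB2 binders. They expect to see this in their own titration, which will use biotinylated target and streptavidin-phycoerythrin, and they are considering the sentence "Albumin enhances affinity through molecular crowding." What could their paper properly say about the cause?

The proposed sentence mistakes fluorescence for affinity and presents a guess as a mechanism. The authors can state firmly that, in this system, high albumin raises the signal of proteins that keep binding ERBB2, even unrelated binders of different epitopes, while non-binders remain at background.

The cause is unknown. Albumin might increase the effective target concentration, by crowding or by reducing losses to plastic. Alternatively, albumin or something in the stock might stabilize or cluster the target so that more remains bound. A discussion can offer these as possibilities.

To show that their own rise is shared, the authors should carry an unrelated protein that binds ERBB2 but not albumin through the entire series, from 0 through 300 to 600 µM, at constant target and beside a non-binder. The non-binder alone would miss an effect that depends on target binding. An affinity claim would require an independent method, such as surface plasmon resonance.

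If the curves come out as expected, they should write: "The candidate and reference signals both increased, by an undetermined mechanism. Although weak competition is not excluded, the candidate retained ERBB2 binding."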